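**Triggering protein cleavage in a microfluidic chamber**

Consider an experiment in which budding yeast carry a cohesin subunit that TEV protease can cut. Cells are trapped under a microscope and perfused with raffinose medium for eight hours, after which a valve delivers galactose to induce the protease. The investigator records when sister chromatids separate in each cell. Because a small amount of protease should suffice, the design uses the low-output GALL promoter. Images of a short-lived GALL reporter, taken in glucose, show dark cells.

A valve controls when the sugar arrives, but the promoter determines whether protease is already present. The dark images cannot settle this, because glucose adds Mig1 repression and a short-lived reporter barely accumulates. In raffinose, only Gal80 holds Gal4 in check, and full inhibition requires two neighboring Gal4 sites. GALL retains one of them, which probably explains why it leaks more than intact GAL1 while reaching only about 2% of its induced level.

The design should therefore start from single-copy GAL1, with a briefer galactose pulse if output is excessive. To verify the choice, load strains carrying one copy of each promoter driving the same stable fluorescent protein, and perfuse raffinose until the signal is steady. Subtract the brightness of reporter-free cells under identical conditions, and divide by the background-corrected brightness of fully induced GAL1. Reserve the short-lived reporter for checking speed and uniformity, and select the tightest promoter that meets those needs.

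Finally, since cleavage can occur without visible fluorescence, score premature separation in the protease strain both before the switch and at the end in a chamber that never receives galactose.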